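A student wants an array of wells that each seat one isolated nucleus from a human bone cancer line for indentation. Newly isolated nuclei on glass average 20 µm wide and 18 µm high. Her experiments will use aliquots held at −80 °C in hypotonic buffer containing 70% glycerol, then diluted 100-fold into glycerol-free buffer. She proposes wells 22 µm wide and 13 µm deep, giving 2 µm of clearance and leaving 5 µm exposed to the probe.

Question 1. Will the nuclei sit as she intends?

They probably will not, because shrinkage from this storage can outlast dilution. Planning factors of 0.74 for width and 0.67 for height predict nuclei about 15 µm wide and 12 µm high. They would lie loosely below the rim. Applying her allowances after the correction gives wells about 17 µm wide and 7 µm deep.

Question 2. What should she measure before fabrication?

The factors are tentative, so she should split a preparation and size at least 20 nuclei fresh and 20 thawed, using her final buffer and surface. Width is the mean of the long and short axes, and height can come from a calibrated stack. Repeating this at her working delay checks for recovery. A broad thawed distribution calls for several well sizes.

Question 3. Can she compare her moduli directly with values for fresh nuclei?

She cannot assume they are equivalent. Apparent modulus tends to rise as size falls, and might roughly double here. She needs matched storage, indentation and frequency, plus a fresh control to test that prediction.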